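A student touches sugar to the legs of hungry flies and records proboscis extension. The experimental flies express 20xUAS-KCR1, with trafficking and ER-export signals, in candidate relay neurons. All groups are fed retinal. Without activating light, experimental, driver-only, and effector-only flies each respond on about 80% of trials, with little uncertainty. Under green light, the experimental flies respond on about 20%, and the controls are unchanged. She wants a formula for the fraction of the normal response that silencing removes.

Let C be the normal response probability, and let d be any loss caused by expressing the opsin without activating it. Unlit experimental flies then respond with probability B = C − d. Call their probability under light L.

The desired fraction is F = (C − L)/C. The usual estimate uses the flies' own baseline:

f = (B − L)/B = 1 − L/(C − d).

When d and L are both positive, f is smaller than F. This can happen when an opsin with trafficking and export signals is strongly expressed, as with Aion at 20xUAS. One would then exclude stray light and, if d persisted, lower expression.

The genetic controls supply C, so d can be checked directly. Here C and B are both 0.80, giving d = 0 and f = F. Light alone leaves the controls unchanged, so it needs no separate term.

The usual calculation therefore stands: f = (0.80 − 0.20)/0.80 = 0.75. She should keep her 20xUAS-KCR1 line and report that silencing removes about three quarters of the response, obtaining a confidence interval by resampling whole flies.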